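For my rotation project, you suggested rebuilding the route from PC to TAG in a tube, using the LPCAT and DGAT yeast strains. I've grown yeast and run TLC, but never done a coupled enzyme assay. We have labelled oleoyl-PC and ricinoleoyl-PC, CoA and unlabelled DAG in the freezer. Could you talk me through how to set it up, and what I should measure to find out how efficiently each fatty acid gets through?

Make microsomes from each strain and mix them, so LPCAT releases acyl-CoA for DGAT to capture.

- Start with 40 µg protein of each, freeze-dried. Add 5 nmol labelled PC and 10 nmol DAG in a little benzene (fume hood), then evaporate immediately.
- Add 100 µl phosphate buffer, pH 7.2, containing 0.2 mM CoA and 1 mg/ml fatty acid-free BSA. Shake at 30 °C.
- Stop tubes at 0, 10, 30 and 60 minutes by acidified Bligh and Dyer extraction.
- Include controls scavenging CoA with excess DTNB and replacing each strain with empty vector.

Count the aqueous phase plus precipitated protein (acyl-CoA) and the PC, TAG and free fatty acid bands, using standards because ricinoleate lipids run lower. Efficiency is control-corrected TAG label divided by label lost from PC.

Yeast thioesterases hydrolyse ricinoleoyl-CoA especially fast, even with BSA, so low TAG needn't mean either enzyme rejects ricinoleate. Report LPCAT transfer separately as TAG plus acyl-CoA plus CoA-dependent free acid. If free acid dominates, try more DGAT, though its microsomes also bring thioesterase.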